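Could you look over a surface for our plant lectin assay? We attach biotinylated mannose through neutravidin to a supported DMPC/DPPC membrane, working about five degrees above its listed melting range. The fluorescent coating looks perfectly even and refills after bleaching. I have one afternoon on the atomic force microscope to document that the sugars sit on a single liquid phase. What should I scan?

Most people would scan just the bare membrane, but neutravidin binding can apparently create gel nanodomains this near melting. Light cannot resolve them, and anchors bypass them, so bleached spots still refill.

Spend your afternoon scanning 3 µm fields at assay temperature, first bare, then an hour after adding your normal neutravidin dose. Also compare recovery half-times, at equal spot size, with a matched, fully fluid DMPC surface. New patches plus consistently slower recovery suggest domains. Their gel identity remains an inference, so check whether warming reversibly clears them.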